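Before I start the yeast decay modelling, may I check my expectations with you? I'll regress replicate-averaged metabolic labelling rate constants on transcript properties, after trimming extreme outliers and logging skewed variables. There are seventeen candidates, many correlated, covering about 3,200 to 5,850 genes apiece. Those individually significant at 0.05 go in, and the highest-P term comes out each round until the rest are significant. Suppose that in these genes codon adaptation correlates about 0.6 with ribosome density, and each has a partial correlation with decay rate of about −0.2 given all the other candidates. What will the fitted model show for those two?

Backward elimination can give unstable answers when correlated predictors are nearly interchangeable, since small differences then decide which survives. The question is whether these two are in that position. A correlation of 0.6 means that they share 36% of their variance, which by itself inflates standard errors by only a quarter. More decisively, each partial correlation of −0.2 already allows for the other predictor and all the remaining candidates. With about 3,200 genes, that corresponds to a t statistic of roughly −11, against a threshold magnitude of about 2. Neither would come close to removal, and dropping weak terms should change them little. Selection order may matter for borderline candidates, but hardly for these.

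Uneven coverage could reduce the sample, because the regression needs genes with values for every included term. However, a partial correlation of this size stays significant down to roughly 120 genes, and overlap among genome-wide yeast datasets is likely to be far greater. Holding the gene set fixed during elimination will keep successive fits comparable.

The initial screen could also exclude a useful predictor if opposing relationships cancelled its simple correlation with decay. That would require the correlation to fall within about 0.035 of zero. Here the two predictors correlate positively and act in the same direction, so they reinforce each other. Considering just this pair, each simple correlation would be roughly −0.35 to −0.4, making near-perfect cancellation by the others unlikely.

The fitted model should therefore retain both codon adaptation and ribosome density, each with a negative, highly significant coefficient. Higher values of either will predict a lower decay rate constant, and hence a longer half-life, with the other terms held fixed. Each accounts for about 4% of the variance left unexplained by the other predictors, a modest but distinct association that does not itself establish causation.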